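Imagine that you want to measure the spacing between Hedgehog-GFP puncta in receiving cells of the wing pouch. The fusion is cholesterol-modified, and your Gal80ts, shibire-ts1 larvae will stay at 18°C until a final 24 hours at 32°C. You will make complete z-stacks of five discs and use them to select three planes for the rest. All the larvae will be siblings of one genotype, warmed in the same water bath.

During a Dynamin block, the visible distribution of this fusion depends on when its expression began. Long-running expression gives basal membrane accumulation plus puncta, whereas expression beginning with the block gives largely puncta and no evident basal accumulation.

Question 1. When would preliminary stacks point you to the wrong depth?

They could do so if they came from blocked constitutive discs and your experiment concerned freshly induced protein. You might settle on the basal surface and overlook the puncta higher up.

Question 2. Does that apply to your five discs?

It does not. They carry the same construct as the others, begin making it at the same moment and spend equally long without endocytosis. They are a sample of the very population you will measure, viewed at every depth.

Question 3. How should you proceed?

Scan the five in steps of about half a micrometer, find three planes rich in puncta, and define each relative to a tissue landmark. Use those three planes to measure spacing in the remaining siblings.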